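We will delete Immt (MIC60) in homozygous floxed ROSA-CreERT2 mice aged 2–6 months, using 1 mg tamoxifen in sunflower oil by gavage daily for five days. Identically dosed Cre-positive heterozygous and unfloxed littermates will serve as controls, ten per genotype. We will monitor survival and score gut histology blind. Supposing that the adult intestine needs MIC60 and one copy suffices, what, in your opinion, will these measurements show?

Your groups share tamoxifen, oil, handling and Cre, so the main question is whether those burdens really cancel. Gavage exposes the upper gut to concentrated drug, and a MIC60-deficient epithelium might tolerate that less well. For this to mislead you, though, the dose would have to turn an otherwise harmless deletion into severe disease. At roughly 30–50 mg/kg daily, your regimen is modest, and tamoxifen is absorbed and acts systemically. The route may affect the speed and regional extent of deletion, but it is unlikely to create the phenotype.

Activated CreERT2 can itself injure proliferating tissues. Your Cre-positive controls experience that too, provided Cre copy number is matched, and the heterozygotes also undergo recombination at Immt. This should produce at most mild, shared changes.

The remaining difference is that your knockouts lose MIC60 in many organs. That limits attributing death solely to the intestine, or gut disease solely to the epithelium, since marrow, smooth muscle and enteric neurons may contribute. It does not undermine the genotype comparison.

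On your assumptions, I expect the homozygotes to lose weight and reach humane endpoints, roughly one to three weeks after dosing begins, while heterozygous and unfloxed mice survive with essentially normal guts. The delay reflects the time needed to deplete existing MIC60 and disrupt cristae, after which an epithelium that renews every three to five days should fail quickly. Blind scoring should show clearly worse injury in the homozygotes, probably including crypt cell death or loss, blunted villi and disordered epithelium, possibly with a distended, poorly motile bowel. Collect control tissue at matching times, because late survivors may repopulate their crypts from cells that escaped deletion. That pattern would support an adult requirement for MIC60, with one copy sufficient for these outcomes.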